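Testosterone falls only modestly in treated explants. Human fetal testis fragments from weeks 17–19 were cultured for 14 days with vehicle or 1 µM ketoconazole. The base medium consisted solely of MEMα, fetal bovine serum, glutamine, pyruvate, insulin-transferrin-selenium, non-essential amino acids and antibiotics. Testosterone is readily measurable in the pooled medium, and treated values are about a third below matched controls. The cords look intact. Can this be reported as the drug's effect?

Fetal testis makes enough testosterone unstimulated to reveal inhibition, even in the second trimester. Weak suppression can mislead when the base medium contains hCG, which may offset ketoconazole's partial block. This medium contained none, so read the result as usual. A fall of about a third is ordinary at this age.

Calculate suppression as 100 × (1 − treated/mean vehicle value from the same fetus), run a paired test, and report it. Results are mixed across laboratories, so check that the fall is consistent among your own donors.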